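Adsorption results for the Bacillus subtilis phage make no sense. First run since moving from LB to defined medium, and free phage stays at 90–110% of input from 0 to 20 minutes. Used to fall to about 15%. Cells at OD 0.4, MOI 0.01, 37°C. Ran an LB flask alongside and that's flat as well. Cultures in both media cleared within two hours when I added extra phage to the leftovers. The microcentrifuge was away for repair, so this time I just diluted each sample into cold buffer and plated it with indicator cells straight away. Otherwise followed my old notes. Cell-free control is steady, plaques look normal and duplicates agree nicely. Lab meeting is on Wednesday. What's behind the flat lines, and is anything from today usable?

The flat lines almost certainly come from skipping the spin. Without it, infected cells go onto the plate along with the free phage, and each makes one plaque, just as a free particle does. You measured free phage plus infected cells, which stays near 100% until the first burst. Cold dilution slows further adsorption but doesn't remove phage already bound. The flat LB flask points to the method too, and clearing in both media shows that the phage can infect in each.

Today's counts can't give you an adsorption rate or a comparison between media. They do support a reliable input titre, stability in the cell-free control and no appreciable burst within 20 minutes. The clearing is worth reporting as qualitative evidence of infection in defined medium. Stored dilutions aren't worth replating, as the cells may have lysed or bound more phage.

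To repeat it before Wednesday, keep the same conditions, run both media with the cell-free control, and sample at 0, 2, 5, 10, 15 and 20 minutes. Dilute each sample 100-fold into ice-cold buffer and remove the cells promptly. Any borrowed centrifuge will do, using about 10,000 g for two minutes or 4,000 g for ten minutes in the cold. Otherwise, use a low-binding 0.22 or 0.45 µm syringe filter, checking recovery with phage alone first. Vortexing with a few drops of chloroform also works by killing infected cells, provided your phage tolerates it and you sample before progeny have formed inside them.

Plate the 10-minute sample both with and without cell removal. The untreated sample should stay near 100% while the treated LB sample drops towards your old values, which confirms the explanation and makes a good slide. If only the defined medium then stays high, adsorption really is slower there, and I'd check its calcium and magnesium first.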